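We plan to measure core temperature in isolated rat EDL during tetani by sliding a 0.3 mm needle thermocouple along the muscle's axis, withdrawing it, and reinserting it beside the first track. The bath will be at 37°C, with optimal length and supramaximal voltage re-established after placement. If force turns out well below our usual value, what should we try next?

Inadequate stimulation would be the usual suspect, but you will already have confirmed that it is supramaximal.

Consider instead that your sensor makes its own tunnel. An object can occupy very little of a fiber bundle yet interrupt much of it, and the interrupted fibers probably stop pulling entirely. Your two insertions would cross many oblique EDL fibers, so you could lose force and underestimate how much an intact muscle heats up.

A 30G injection needle has about your probe's diameter, and two lengthwise passes with one lower this muscle's maximal specific force by some 30%. Injecting nothing is no protection, since the loss is similar with or without 20 µL of saline. A probe with a different tip, left in place, may behave differently, so test the suspicion.

Record force at 100–200 Hz before and after each insertion, alongside unpierced muscles on the same clock. Twitches may reveal little. If force steps down with insertion, try one short entry in a fresh muscle, or measure force and temperature in separate preparations.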